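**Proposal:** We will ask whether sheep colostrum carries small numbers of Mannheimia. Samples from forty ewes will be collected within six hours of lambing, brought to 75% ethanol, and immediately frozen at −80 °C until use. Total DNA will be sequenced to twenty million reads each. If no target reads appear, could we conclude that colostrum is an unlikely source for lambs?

**Review:** Decay during storage is the obvious objection, but immediate, continuous freezing answers it.

My concern is that a lethal preservative seems to have steered you to an unselective method. Such treatments often spare anchored or enclosed material, so more is recoverable than people expect. Nematodes briefly dipped in near-boiling water, for example, generally keep their membrane-anchored fluorescent proteins bright and in place.

Your bacteria may similarly keep their DNA protected after ethanol, allowing sheep DNA to be digested away. Left in, it will probably swamp a scarce organism, and a negative could wrongly clear the colostrum.

Ethanol storage does not rule out selective host lysis. In milk, HostZERO still permits detection of Brucella at around 20–30 cells/mL, for reasons unknown. I only suspect that this extends to your organism and material, so please pilot it. Spike colostrum before preservation, pellet 4 mL of the mixture at 16,000 × g, resuspend in 200 µL PBS, and deplete before bead beating. Compare an undepleted split, unspiked colostrum and kit blanks, since reagents can contribute Pseudomonadaceae. Adopt depletion if the target's read share rises and clearly exceeds background.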